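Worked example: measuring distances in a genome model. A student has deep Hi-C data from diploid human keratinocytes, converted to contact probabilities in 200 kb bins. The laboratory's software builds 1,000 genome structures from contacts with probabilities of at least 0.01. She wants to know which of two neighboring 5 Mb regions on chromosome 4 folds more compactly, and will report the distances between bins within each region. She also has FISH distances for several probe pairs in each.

Hi-C data arise when nearby pieces of DNA are ligated in many nuclei and the junctions are sequenced together. The map therefore describes a population. In a model of S structures, a contact of probability p should appear in about S × p of them.

A cutoff of 0.01 causes trouble when the aim is to locate chromatin within the nucleus. Most contacts between chromosomes are rarer than that, yet together they position the chromosomes. Radial measurements at this resolution and population size call for a separate interchromosomal cutoff of about 0.002.

This student, however, is measuring only distances within short stretches of one chromosome. These are governed mainly by frequent intrachromosomal contacts, which her settings retain. She can use the laboratory's usual procedure.

1. Keep the existing cutoff, and check that both regions have adequate coverage, since poorly mapped bins supply few restraints and can look artificially loose.
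2. Introduce contacts in stages, beginning with the most probable and ending at 0.01.
3. At each stage, alternate between assigning contacts to structures and optimizing coordinates until the fit converges. Confirm that the modeled contact map resembles the input in both regions.
4. For each chromosome copy, measure distances between bins within each region. Compare the regions at equal genomic separations, because distance generally increases with the length of intervening DNA.
5. Repeat the calculation from independent starting coordinates, and check that the difference between regions exceeds the variation between runs.
6. Compare the modeled distances with the FISH measurements, which should be left out of the fit.

If one region has consistently shorter distances and FISH agrees, she can report it as the more compact. That conclusion makes no claim about where either region sits in the nucleus, so it does not require rebuilding with rarer contacts between chromosomes.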